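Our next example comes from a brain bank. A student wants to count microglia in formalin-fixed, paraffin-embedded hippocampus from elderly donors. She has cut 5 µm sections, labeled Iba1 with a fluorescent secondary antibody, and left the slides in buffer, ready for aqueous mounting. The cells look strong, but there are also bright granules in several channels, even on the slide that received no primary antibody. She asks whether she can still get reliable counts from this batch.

Copper sulfate dims lipofuscin, but it can also dim a label that is already bound, and the cost depends on the preparation. In blocks several millimeters thick that go through solvent clearing, treatment after staining suppresses the specific signal along with the background. Those blocks need their copper before any antibody.

Now, what does she have? She has five-micron sections headed for an aqueous mountant. Here the customary treatment after staining usually costs only a modest amount of signal, so she has no reason to start over.

She should put the stained slides through her usual bath of copper sulfate in ammonium acetate at pH 5, wash them, and mount them. Experience with copper differs among labs, so have her try one stained slide and the no-primary control first. She photographs the same fields before and after at a fixed exposure, then compares both the background and the cell signal above it. If the granules fade and the microglia remain distinct, she treats the rest and starts counting.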